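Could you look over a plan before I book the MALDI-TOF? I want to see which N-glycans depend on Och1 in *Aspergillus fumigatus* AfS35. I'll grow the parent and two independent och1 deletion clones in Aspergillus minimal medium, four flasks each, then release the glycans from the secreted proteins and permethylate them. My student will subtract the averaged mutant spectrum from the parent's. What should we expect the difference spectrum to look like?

Most people would start with minimal medium, as you have, because it gives clean spectra. Expect an essentially flat difference spectrum, though. AfS35 doesn't show its Och1-dependent N-glycans in that medium, so the deletion has no peaks to remove. In Sabouraud broth the parent carries them, the mutant loses them, and restoring the gene brings them back. Adding that broth matters far more than adding flasks or tuning the instrument.

1. Make Sabouraud broth with 40 g glucose, 5 g pancreatic casein digest and 5 g peptone per litre, at pH 5.6. Copy the whole recipe, since the effect can't be assigned to one ingredient.
2. Add a deletion clone complemented with och1 under the strong constitutive *gpdA* promoter as your positive control.
3. Grow every strain in both Sabouraud and minimal medium for three days at 37 °C.
4. Take uninoculated broth through the entire preparation to identify ions that come from the medium.
5. Release and permethylate glycans from equal amounts of secreted protein, and compare spectra within each medium.
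6. Assign an ion to Och1 when it is present in the parent, missing from the deletion clones and blank, and restored by complementation.

Expect the Sabouraud comparison to reveal extra glycans in the parent, with stronger signals in the *gpdA* strain. That strain should show at least some of them in minimal medium too, which suggests that the native gene is probably expressed less there. Its peaks establish what strongly expressed Och1 can do, while the parent tells you what happens at native levels.

If parent and mutants unexpectedly match in both media, treat that as inconclusive and look at the *gpdA* strain. If it also lacks extra ions, other media are the first thing to try. Book enough time for both sets of cultures, and have your student build the main difference spectrum from the Sabouraud set.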